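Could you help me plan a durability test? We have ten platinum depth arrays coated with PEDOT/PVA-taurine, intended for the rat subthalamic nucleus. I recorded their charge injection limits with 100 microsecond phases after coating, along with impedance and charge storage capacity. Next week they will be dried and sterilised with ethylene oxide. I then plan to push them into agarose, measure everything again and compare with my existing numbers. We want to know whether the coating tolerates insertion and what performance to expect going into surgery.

Add a round of pulse testing between sterilisation and insertion. The injection limit will probably fall during drying and gas treatment, and your current design would attribute that fall to the agarose. A storage capacity check will not do, as it may look untouched.

After aeration, rehydrate the arrays for 24 hours in buffered saline. Using your 100 microsecond charge-balanced biphasic pulses, ramp the current until the voltage closing the cathodic phase, minus the access voltage, is −0.6 V against Ag/AgCl. The limit is that current multiplied by phase width, over geometric area. Average by array, and treat these results as your pre-implant baseline.

Their ratios to your first readings give the processing loss, whose size and cause are poorly established. If possible, dry and rehydrate a few arrays without sterilising them to separate the two steps.

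Next, insert the arrays dry into 0.6% agarose at 2–6 mm/s. Measure once rehydrated in place and again after withdrawal, expecting little additional change. Look for detachment under a microscope, since electrical readings can miss it. Agarose cannot reveal every failure, so check polarisation in the animal as well.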